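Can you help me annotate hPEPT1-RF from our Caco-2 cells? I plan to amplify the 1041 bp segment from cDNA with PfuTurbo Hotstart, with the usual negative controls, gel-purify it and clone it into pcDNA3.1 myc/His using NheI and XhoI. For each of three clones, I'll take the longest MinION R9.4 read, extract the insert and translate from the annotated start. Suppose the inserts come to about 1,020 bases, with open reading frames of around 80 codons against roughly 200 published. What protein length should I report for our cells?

An R9.4 nanopore infers sequence from ionic current, and individual reads carry roughly 5–10% errors, many of them small insertions and deletions. Choosing the longest read doesn't improve its accuracy. Across 1,041 bases you should expect dozens of errors, so frameshifts and premature stops are almost inevitable in all three reads. Inserts about 20 bases short and reading frames of around 80 codons fit that well, whereas Pfu would rarely introduce even one mutation per clone.

Don't report a protein length from these reads. Sanger sequence each clone from both ends, or build a polished consensus from many reads, and translate that. Nothing so far contradicts the published length of roughly 200 residues.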